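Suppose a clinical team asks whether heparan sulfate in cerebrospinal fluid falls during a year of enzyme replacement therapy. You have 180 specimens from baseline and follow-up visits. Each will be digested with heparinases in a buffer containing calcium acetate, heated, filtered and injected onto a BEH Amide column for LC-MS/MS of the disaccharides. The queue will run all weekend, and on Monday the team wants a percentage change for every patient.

Add EDTA to 2.5 mM after digestion, before heating, in every sample, calibrator and blank. Heat stops the enzymes, but the EDTA is there for your column. Without it, BEH Amide reportedly loses separation quickly, presumably through calcium, which passes through ultrafilters. Overlapping isomers can then inflate later injections and distort those percentage changes. Filter through regenerated cellulose, because polyethersulfone and polypropylene plates can leach PEG-like polymers. The column evidence comes from one laboratory, so follow isomer resolution in a pooled control before believing any patient's trend.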